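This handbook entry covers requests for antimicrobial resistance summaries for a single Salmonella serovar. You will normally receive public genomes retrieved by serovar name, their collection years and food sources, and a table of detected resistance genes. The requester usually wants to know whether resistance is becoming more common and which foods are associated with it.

1. Rerun SeqSero2 on every genome first. Stored calls may not reproduce, and an admitted relative can distort resistance frequencies.
2. Group conflicts by alternative serovar and antigen, because they often share one direction.
3. With confirmed references and undisputed isolates, build a tree of the disputed locus (fliC, fljB or rfb), then cluster cgMLST profiles and gene content separately. The cgMLST serovar label cannot decide, because it only names the nearest reference.
4. Exclude groups when local calls, tree and clusters all contradict the database. Calculate trends with and without unresolved groups to show their influence.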